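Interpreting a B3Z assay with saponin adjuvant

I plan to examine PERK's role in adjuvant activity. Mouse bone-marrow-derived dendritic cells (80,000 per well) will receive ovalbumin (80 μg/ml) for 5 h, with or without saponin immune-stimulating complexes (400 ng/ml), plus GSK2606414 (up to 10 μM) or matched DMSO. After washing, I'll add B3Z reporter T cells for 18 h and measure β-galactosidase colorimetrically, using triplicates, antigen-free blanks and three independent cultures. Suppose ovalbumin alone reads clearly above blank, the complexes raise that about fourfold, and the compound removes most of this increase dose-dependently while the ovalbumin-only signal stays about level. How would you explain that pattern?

I start with what makes the colour. B3Z cells produce β-galactosidase when they recognise SIINFEKL on H-2Kb, with little need for costimulation. A fourfold rise therefore points to more cross-presented peptide, though not necessarily four times as much.

Could the compound kill the dendritic cells, lower their MHC-I or carry over and suppress the reporter? Any of these, if large enough to erase most of the increase, should also reduce the ovalbumin-only signal. That signal has room to fall and stays level, so I consider them unlikely. Toxicity confined to the combination with saponin is possible, but would require substantial cell loss. A viability stain and a subsaturating SIINFEKL pulse in parallel wells would reveal it.

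I also wonder whether the target is PERK. GSK2606414 inhibits RIPK1 potently, and other kinases at micromolar concentrations. Suppression at tens to hundreds of nanomolar, tracking loss of PERK signalling, would fit PERK, whereas an effect appearing only near 10 μM would suggest something else. This limits how firmly I can name the kinase, but leaves the selective effect intact.

I would conclude that the complexes enhance cross-presentation through an inhibitor-sensitive pathway that basal cross-presentation largely does without, with PERK the leading candidate. Plausibly, saponin-induced membrane stress engages PERK and helps antigen reach the MHC-I pathway, although this assay cannot locate the step. To secure the attribution, I would check that PERK knockdown or an unrelated PERK inhibitor also removes the boost.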